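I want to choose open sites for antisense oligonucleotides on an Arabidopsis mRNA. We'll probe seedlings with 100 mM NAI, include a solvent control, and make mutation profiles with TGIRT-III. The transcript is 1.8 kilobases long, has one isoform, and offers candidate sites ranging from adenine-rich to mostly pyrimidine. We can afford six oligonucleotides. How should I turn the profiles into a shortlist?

You will be ranking candidates that differ in makeup as well as in the quality you want. Where an assay sees some constituents better than others, the top of the list fills with whatever it sees best, and good candidates of the other kind never get tested. In your screen, an open site full of a poorly reported base would be discarded as folded.

That puts your adenine-rich sites at risk. Experience with other SHAPE protocols suggests that they should light up, but NAI read by TGIRT-III can give adenine the weakest rise in mutations. This rests on one protocol, so treat it as a working expectation, and don't reject a site just because its adenines are quiet.

Use positions with 1,000 or more reads in each library, and subtract the solvent rate. Then compare the four bases at exposed, unpaired positions in ribosomal RNA. If adenine falls short but still separates loops from helices, try scaling each base on its own, keeping that correction only if it improves agreement with the known ribosomal structure. If adenine cannot separate them, leave it out. Rank 50-nucleotide windows around your candidates, and order the six that look most consistently open when adenines are included and excluded.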